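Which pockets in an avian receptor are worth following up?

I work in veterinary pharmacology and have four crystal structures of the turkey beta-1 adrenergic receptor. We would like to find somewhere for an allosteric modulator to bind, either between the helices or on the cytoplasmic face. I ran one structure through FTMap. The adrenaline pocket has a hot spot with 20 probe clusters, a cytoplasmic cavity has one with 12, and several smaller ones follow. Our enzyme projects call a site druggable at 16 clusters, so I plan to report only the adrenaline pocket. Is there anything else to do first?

Accepted answer: Keep that cytoplasmic cavity. It holds your second-ranked hot spot, and rank within a structure is the better guide for a GPCR.

The figure of 16 comes from soluble proteins. Allosteric pockets inside GPCRs can bind potent ligands with main hot spots of only about 7 to 13 clusters, so expect that figure to cost you over a third of real sites. The likely reason is that each run has a limited supply of clusters. Orthosteric and lipid sites take their share, and what reaches your pocket may be divided among neighboring hot spots.

Here is how I would redo it.

1. Trim each structure to the seven-helix domain and rebuild missing side chains, so probes don't collect in irrelevant domains or artificial holes.
2. Submit it to both FTMap and FTSite. The latter groups nearby hot spots and ranks by probe-protein contacts, so it can catch what FTMap misses.
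3. Retain any pocket containing FTMap hot spot 0, 1 or 2, or matching one of FTSite's top three sites.
4. Before dropping a pocket, add up its adjacent hot spots, starting with centers within about 5 Å in the same cavity. Retain it if the total ranks in the top three. This step rests on individual examples only.
5. Repeat for your four structures and any others available, because counts shift with conformation. One pass is enough. Prioritize by count, but don't adopt a lower cutoff, as none is validated.
6. Overlay the crystallographic ligands and lipids to flag their sites.

Test the procedure on related receptors with known modulators. A hot spot within 5 Å of the removed ligand is a hit, and misses mean you should widen the rank limit.

Report the survivors as candidates, since the false-positive rate is unknown. Structures solved without a modulator may hide pockets, and neither program is reliable on the membrane-facing surface.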